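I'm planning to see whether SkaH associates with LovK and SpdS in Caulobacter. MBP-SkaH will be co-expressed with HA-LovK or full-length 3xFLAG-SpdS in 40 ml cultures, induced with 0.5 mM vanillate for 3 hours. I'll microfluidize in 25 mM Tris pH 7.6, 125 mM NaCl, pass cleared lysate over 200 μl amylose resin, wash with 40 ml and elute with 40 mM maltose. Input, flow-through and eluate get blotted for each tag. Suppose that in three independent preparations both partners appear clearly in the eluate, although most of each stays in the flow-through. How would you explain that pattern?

Let's start with rough amounts. Our 40 ml culture gives a few milligrams of protein, including perhaps 5–50 μg of MBP-SkaH. The resin holds around a milligram, so it won't saturate. Lysis, however, dilutes micromolar cellular concentrations a hundredfold or more, and washing probably takes tens of minutes. Complexes dissociating much faster than about once per thousand seconds will largely be lost, so we expect partial recovery.

Could the partners simply stick to amylose or MBP? We wash with 200 bed volumes, which removes free protein and weak binders. Maltose then releases MBP while giving resin-bound contaminants little reason to leave. Binding to MBP itself would need to be unusually long-lived, for both kinases. That is unlikely, and an MBP-only lane would confirm it.

We should also remember that SpdS is a membrane protein. Without detergent, it will travel in small vesicles that survive ordinary clearing. These enter the beads poorly, favouring the flow-through, and captured ones bring neighbouring proteins along. That limits claims of direct contact, but bulk vesicle carryover should respond poorly to maltose.

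The likeliest explanation is that SkaH really associates with both LovK and SpdS, with only a fraction of each in recoverable complexes. Partner excess, competing homodimers, dissociation after lysis and incomplete bait capture can all leave most in the flow-through, and the MBP blot will reveal the last of these. We can report association under co-expression, without inferring affinity, direct binding or a single three-protein complex.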